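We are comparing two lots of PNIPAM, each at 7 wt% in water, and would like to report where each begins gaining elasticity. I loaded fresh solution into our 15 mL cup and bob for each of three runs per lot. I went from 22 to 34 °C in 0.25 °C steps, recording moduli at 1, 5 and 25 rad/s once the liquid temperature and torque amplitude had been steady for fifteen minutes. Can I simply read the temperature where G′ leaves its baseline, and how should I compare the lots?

Yes, read it directly. Temperatures from a large cup become suspect during continuous heating, when the sensor and liquid can lag by different times. The error is roughly the heating rate multiplied by that difference, and a trailing sensor could make a transition appear too cold. You recorded each point after everything had settled, so the heating rate was zero and that error is absent. You need neither a lag correction nor extra runs at different speeds.

1. Plot log G′ against temperature for every run at 5 rad/s. Exclude points below the instrument's torque limit or dominated by inertia, and confirm that your strain was in the linear range.

2. Fit one line to the baseline and another to the early rise. Take their intersection as the onset, using the same fitting rule for both lots.

3. Repeat at 1 and 25 rad/s. The onsets should agree to about your step size. If they don't, report them by frequency instead of as a single transition.

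4. Calculate the mean and standard deviation of the three runs for each lot. Give the difference between the means with a confidence interval, and be cautious about any difference smaller than your 0.25 °C spacing.

5. Describe the result as the onset of rising elasticity, or pre-gel onset. That is the quantity you asked for. Should you later want the gel point, look in the same data for the temperature where tan δ is equal at all frequencies.

6. State the concentration, fixture, strain, step size and settling criterion alongside the values.

Laboratories do not all find the same behavior in these solutions, so let your own frequency comparison confirm that the onset is well defined. The temperatures themselves can go into the report as recorded.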